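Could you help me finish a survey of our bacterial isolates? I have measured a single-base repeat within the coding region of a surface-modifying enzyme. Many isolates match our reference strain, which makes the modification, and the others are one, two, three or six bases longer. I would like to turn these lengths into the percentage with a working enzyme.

Keep the isolates with three or six extra bases out of your ON count, and label them unresolved. They stay in frame, but even one additional amino acid can inactivate an enzyme. How commonly this happens is unknown, so assay several independent isolates of each length alongside active and frameshifted controls, confirming tract length and acceptor presence. Assign ON or OFF only when results agree. Meanwhile, score exact reference matches ON and disabling frameshifts OFF, and report a range from ON/total to (ON + unresolved)/total.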